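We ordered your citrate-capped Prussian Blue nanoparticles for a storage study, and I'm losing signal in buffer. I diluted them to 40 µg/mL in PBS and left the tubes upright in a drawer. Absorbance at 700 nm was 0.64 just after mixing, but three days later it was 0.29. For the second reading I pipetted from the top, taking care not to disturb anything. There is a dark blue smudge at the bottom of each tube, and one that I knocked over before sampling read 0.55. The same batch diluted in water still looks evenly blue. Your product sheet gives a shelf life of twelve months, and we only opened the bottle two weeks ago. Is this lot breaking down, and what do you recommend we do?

Your particles are most likely aggregating and settling in the PBS, and the lot itself is probably fine. Citrate keeps them apart by charge, which the salt in PBS screens. That explains the blue smudge, the return of most of the signal in the knocked tube, and the stable water dilution. Shelf life applies to the stock as supplied.

Some chemical breakdown may also be contributing, because citrate-capped Prussian Blue can start degrading within hours in phosphate at pH 7.4. The gap between 0.55 and 0.64 could reflect that or simply incomplete mixing.

To tell them apart, vortex a PBS tube, bath sonicate it for five minutes and scan it immediately, alongside the water dilution. A return to about 0.64 means settling accounts for nearly all the loss. A remaining shortfall with a broadened band or raised baseline suggests persistent clumps, which DLS can confirm. A reading still below 0.64 with no residue left on the tube points toward degradation. Don't judge the loss against the water dilution, because moving to pH 7.4 immediately and reversibly lowers and blue-shifts the band even in intact particles.

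For the next run, store the particles in water at 4 °C in the dark, without freezing, and dilute into buffer just before use. If storage must be buffered, try 1 to 5 mM citrate at pH 5 to 6. If you need physiological salt, use PVP-coated or PEG-coated particles, or try incubating yours with 1 mg/mL BSA for 30 minutes before adding concentrated PBS. Coatings reduce clumping, although slow fading may continue.

If PBS stability is the point of the study, prepare separate triplicate tubes for days 0, 1, 3 and 7, with matching water controls. Read each tube just after mixing, as you did here, for its own 100% reference. At each later time, read the undisturbed top first, then return the aliquot, resuspend and read again, so that you track settling and color loss separately.

Should the water controls also fade or settle, send us the lot number and spectra so we can investigate.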